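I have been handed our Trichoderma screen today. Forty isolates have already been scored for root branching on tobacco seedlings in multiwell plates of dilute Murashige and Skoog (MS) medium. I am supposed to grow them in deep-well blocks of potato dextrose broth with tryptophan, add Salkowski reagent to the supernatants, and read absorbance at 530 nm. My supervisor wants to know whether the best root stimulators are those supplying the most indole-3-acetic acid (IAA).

My difficulty is that the roots were scored in MS, while I would be ranking production in broth. A good producer there can yield no detectable IAA in dilute MS, even when fed tryptophan, and still stimulate branching. I could rank the wrong thing very precisely.

So every isolate gets both media. After 48 hours I will divide its mycelium into fresh medium with or without 10 mM tryptophan, then harvest two days later, along with uninoculated wells.

Can I trust absorbance? Other indoles react too, so I need larger cultures for acidified ethyl acetate extracts and thin-layer chromatography. Even there, something else can run level with IAA. I will count a spot only if it also stains the standard's colour with van Urk–Salkowski spray and increases with tryptophan. Then I want auxin activity after 24 hours on DR5::GUS seedlings, judged against solvent and IAA.

For isolates positive only in broth, I will check recovery from spiked MS and write "below detection in assay medium". Traces would need mass spectrometry, and I cannot rule out induction by living roots.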